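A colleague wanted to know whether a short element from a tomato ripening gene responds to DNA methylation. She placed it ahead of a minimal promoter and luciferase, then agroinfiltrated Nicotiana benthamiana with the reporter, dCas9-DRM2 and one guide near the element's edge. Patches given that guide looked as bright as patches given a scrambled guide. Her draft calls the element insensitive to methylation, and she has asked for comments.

The claim needs a demethylation test. The leaf may methylate incoming T-DNA itself, leaving DRM2 little to add, so even an element that requires methylation could give these images.

Repeat the assay with dCas9 fused to the human TET1 catalytic domain. Test central and terminal guides separately, because editing appears to be local. Within leaves, pair each guide and the scrambled guide with active TET1, dead TET1 and dCas9 alone. Include a minimal-promoter-only reporter and a known methylation-independent element, neither of which should respond.

Divide the targeting/scrambled ratio for active TET1 by that for dead TET1, and test its logarithm against zero across plants. A quotient below one means methylation supports activity, and one above one means repression. Similar shifts with the inactive proteins suggest a binding artifact.

Host methylation is an inference from limited evidence, so bisulfite sequence the reporter under both guides. Unchanged light is inconclusive unless methylation changed. Keep DRM2 in case the baseline is low. If the leaf looks saturated, test added methylation in Saccharomyces cerevisiae, which has none of its own.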